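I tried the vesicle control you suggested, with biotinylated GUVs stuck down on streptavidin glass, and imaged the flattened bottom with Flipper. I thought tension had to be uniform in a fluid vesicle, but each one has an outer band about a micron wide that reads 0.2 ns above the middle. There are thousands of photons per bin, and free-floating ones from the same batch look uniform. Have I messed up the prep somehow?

Your prep is probably fine. Tension should indeed be uniform in a fluid vesicle at equilibrium, but Flipper reports its local lipid environment, so lifetime can vary without a tension gradient. Your photon counts and uniform free vesicles argue against noise or a bad batch.

My best bet is adhesion combined with geometry. Membrane stuck to glass tends to read lower than free membrane. At the edge of the contact patch, the membrane curves up through the focal volume, which is roughly a micron deep. The rim therefore includes unattached membrane with a longer lifetime, while the middle is all adhered. Orientation may contribute too. Flipper aligns with the lipid tails, so flat membrane is excited poorly and can favour a different population of probe molecules, with background also counting for more. Streptavidin could add a further packing difference, since it gathers biotinylated lipid into the contact and can sort other lipids, especially in mixtures close to demixing.

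The quickest check is a z-stack in 0.3 µm steps, with a reflection image to outline the contact. If the band sits where the membrane lifts off and moves outwards as you focus up, you are seeing the wall, and the equator should read at least as high. If it stays well inside the flat contact, suspect lipid sorting. To test orientation, compare the top and equator of an unbound vesicle settled on BSA-blocked glass, using sucrose inside and osmotically matched glucose outside. Its bottom may read low from contact even without biotin. An equatorial image alone can look uniform because all the membrane is vertical.

If it is the wall, lock focus and analyse only the flat centre, staying about 2 µm inside the contact edge, or wherever the profile flattens. Vesicles of 20 µm or more make that easier. If it is sorting, cut the biotinylated lipid five- to tenfold and try plain DOPC as the host lipid. Should the band persist, compare vesicles at their equators.

Keep these images, because they show that an edge alone can give 0.2 ns. Cells on glass have a similar rim, even at retracting edges. Any cell gradient you're comparing them with should survive excluding the outer 2 to 3 µm before you call it tension. One driven by protrusion typically keeps falling over 10 µm or more.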